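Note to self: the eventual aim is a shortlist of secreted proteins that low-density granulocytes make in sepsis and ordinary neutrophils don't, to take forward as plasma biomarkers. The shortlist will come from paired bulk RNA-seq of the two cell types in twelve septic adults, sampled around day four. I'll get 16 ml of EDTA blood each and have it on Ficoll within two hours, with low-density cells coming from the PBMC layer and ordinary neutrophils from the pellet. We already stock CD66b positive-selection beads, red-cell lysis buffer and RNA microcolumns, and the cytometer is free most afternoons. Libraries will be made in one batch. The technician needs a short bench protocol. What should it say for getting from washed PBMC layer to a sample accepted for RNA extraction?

The washed layer will contain low-density granulocytes among lymphocytes, monocytes and platelets, in proportions that vary widely between septic patients. CD66b beads suit that mixture, but granulocytes carry little RNA, so a few percent of monocytes could contribute a much larger share of the reads. Their secreted products would look exactly like the desired biomarkers, because the pellet comparator largely lacks them.

The beads also pull down anything stuck to a granulocyte. EDTA should reduce that adhesion, though it cannot guarantee purity. Binding CD66b may activate cells, but brief, cold selection of both fractions should keep that effect small and shared. Red-cell lysis is another stress that can be matched. Ficoll exposure and the two-hour wait are already common to each pair.

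Eosinophils carry CD66b too, so positivity alone would overstate purity. Requiring high CD16 would be a mistake, since it would reject immature granulocytes that belong in the sample. The microcolumns recover RNA from every cell present, so good yield and integrity cannot establish its source. Acceptance has to rest on intact cells, and the cytometer is available.

The protocol should tell the technician to count the washed cells, give them the same brief red-cell lysis as the pellet, and wash at low speed in cold buffer containing EDTA to shed platelets. Both fractions then undergo Fc blocking and cold CD66b selection with two magnetic passes. A small aliquot is reserved, and the rest is immediately lysed in extraction buffer and frozen at minus eighty. The one acceptance check is same-day cytometry of every aliquot with a viability dye, CD45, CD15, CD14, CD3, CD19 and Siglec-8. A pair proceeds only if both fractions are at least 90 percent viable and at least 98 percent neutrophil-lineage cells among live leukocytes, with under 1 percent mononuclear cells. Those limits are my judgement and should be fixed before recruitment. I am fairly confident that this will prevent most false candidates, although very abundant contaminant transcripts could still get through.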